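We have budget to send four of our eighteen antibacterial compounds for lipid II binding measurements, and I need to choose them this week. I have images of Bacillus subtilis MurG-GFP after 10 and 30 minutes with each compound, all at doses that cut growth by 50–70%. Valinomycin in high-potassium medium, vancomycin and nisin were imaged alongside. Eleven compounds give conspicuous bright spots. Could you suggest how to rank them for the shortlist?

Most people would rank by the number or brightness of large spots, but that could spend your budget on depolarizers. Valinomycin clusters the fluid membrane domains that carry MurG, producing large foci without binding lipid II.

Instead, exclude cells that have lost phase density and sort the eleven by their remaining fluorescence.

- Favor compounds that abolish the small foci, as vancomycin does.
- Keep those that also move signal into the cytosol, as nisin does, although membrane damage may explain that feature.
- Demote those that leave small foci beside the large ones, as valinomycin does. Check the 10-minute images especially, because these survivors dwindle later.

This sorting is provisional, since each pattern comes from one drug. Check it against your own references, then test depolarization with both DiSC3(5) and GFP-MinD. Overlay GFP-MreB frames taken 30 seconds apart, judging only unclustered, membrane-bound signal. Send the four with the clearest arrest, meaning complete overlap. Do not reject an arresting compound merely because it also depolarizes, since nisin does both.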